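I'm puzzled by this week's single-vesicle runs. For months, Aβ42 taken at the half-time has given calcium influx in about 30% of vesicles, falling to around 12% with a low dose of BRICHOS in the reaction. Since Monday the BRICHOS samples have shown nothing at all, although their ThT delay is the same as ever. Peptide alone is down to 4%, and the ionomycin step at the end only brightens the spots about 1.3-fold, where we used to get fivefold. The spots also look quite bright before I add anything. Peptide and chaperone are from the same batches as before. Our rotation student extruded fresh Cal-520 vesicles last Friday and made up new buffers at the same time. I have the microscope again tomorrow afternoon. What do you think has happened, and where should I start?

Your new vesicles most likely contain calcium already, leaving the Cal-520 nearly saturated. That explains the bright spots, the weak ionomycin response and both samples dropping together. The unchanged ThT delay suggests that the peptide and BRICHOS are fine.

My first suspect is calcium in Friday's hydration or column buffer, from the water, the glassware, an omitted chelator or a mix-up with the imaging medium. Next is leaky vesicles, from an osmotic mismatch or oxidised lipid. Less likely is too little calcium in the new imaging buffer, which would weaken the responses but wouldn't explain the bright start.

Today, go through the recipes with the student, including the dye stock, and check pH and osmolarity. If you have a plate reader, dilute the vesicles into trusted calcium-free buffer with 1 mM EGTA, read them, then add ionomycin. A large fall means that calcium was trapped inside. If they instead start dim and brighten in calcium buffer without ionomycin, they are leaking. If adding fresh calcium with ionomycin restores the fivefold response, remake the imaging buffer.

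I'd make new vesicles today regardless. Use the old buffers if any remain, or make fresh ones in plastic with ultrapure water. Treat the hydration and column buffers with Chelex before adding dye, recheck the pH, and match the inside and outside solutions to within about 10 to 20 mOsm. Use a fresh lipid aliquot too, and keep Friday's solutions for comparison.

Tomorrow, start by testing both batches with ionomycin at your usual settings, checking that the camera isn't saturating. Only use peptide once you have dim spots, a stable ten-minute blank and roughly fivefold brightening. If the new batch also starts bright, replace the dye stock and the coverslip wash solutions next.

Repeat this week's measurements rather than rescaling them, because the BRICHOS zeros only mean that the signal was below detection. A quick ionomycin check on each new batch will catch this in future.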